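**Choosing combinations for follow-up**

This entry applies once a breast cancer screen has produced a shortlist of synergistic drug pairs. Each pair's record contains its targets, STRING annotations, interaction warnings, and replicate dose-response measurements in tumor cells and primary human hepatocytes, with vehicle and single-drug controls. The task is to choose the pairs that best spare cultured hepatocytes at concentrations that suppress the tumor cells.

Ranking on tumor killing alone would reward pairs that kill every kind of cell, so use the ordinary comparison of viability at matched doses.

1. Work from the hepatocyte measurements. When harm must be inferred from a network, short paths to toxicity genes can mislead, because synergistic, unflagged pairs tend to lie close to both those and disease genes. Propagation and enrichment help in that setting. Here the outcome has been measured for every pair, so neither is needed.
2. Subtract blanks and divide each signal by its plate's blank-corrected vehicle mean, so that plates are comparable.
3. Find the doses at which each pair reaches a preset tumor effect, such as 80% inhibition. This prevents weak treatments from looking gentle.
4. Rank pairs by hepatocyte viability at those doses, and report variation across biological replicates, because small differences may be noise.
5. Inspect the single-drug controls to see whether one partner accounts for the damage.
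6. Advance the highest-ranked pairs, describing them as sparing hepatocytes in culture, since the assay does not cover other organs.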